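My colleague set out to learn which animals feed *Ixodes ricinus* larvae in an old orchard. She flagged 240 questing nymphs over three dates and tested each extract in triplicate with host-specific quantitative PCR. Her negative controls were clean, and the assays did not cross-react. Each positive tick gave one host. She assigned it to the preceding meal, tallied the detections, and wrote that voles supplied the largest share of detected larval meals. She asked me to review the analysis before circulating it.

Her reading is sound. Assigning a detection to the preceding meal goes wrong in questing adults, which have fed twice. Larval host DNA can survive two molts and may be found about as often as nymphal host DNA, so one host in an adult could be either meal, and two could be both. The evidence is limited and mixed across laboratories, and anyone working with adults should check it using ticks reared on different known hosts at each stage.

Her ticks, however, were questing nymphs. Their only meal was the larval one, which is the meal she asked about. The ordinary analysis applies, and I would go through it as follows.

1. Confirm that each extract was assayed three times, since a single aliquot can miss scarce template. Hers were, and some disagreement among replicates is expected.
2. Check negative controls and assay specificity. Both were satisfactory.
3. Look for nymphs with more than one host, which would call for investigating contamination or interrupted feeding. She had none.
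4. Assign each detection to the larval meal. A blank means that the host was not identified.
5. Count each host once per tick, however many wells were positive, and divide its detections by all host detections. Call these shares of detected meals, as she does.
6. Leave the shares unadjusted for blood DNA content. Bird blood holds far more DNA than mammal blood, but that does not reliably make it easier to detect.
7. Compare detection rates and shares across the three dates. Detection generally declines after molting, and the decline can differ by host, so a seasonal shift need not mean that feeding changed.

She has no reason to mark the stage as unresolved or to apportion detections between meals. I told her to circulate the report with her conclusion as written.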